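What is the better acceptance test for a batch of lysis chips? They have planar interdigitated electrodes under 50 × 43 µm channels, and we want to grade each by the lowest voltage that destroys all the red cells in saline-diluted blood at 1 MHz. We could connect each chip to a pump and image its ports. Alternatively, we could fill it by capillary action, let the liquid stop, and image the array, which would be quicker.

Ask whether your test objects can get out of the way of the thing being tested. If a device acts intensely in some places, and repels its targets from those very places, then a sample left to itself drains into the quiet areas. Making the device stronger also strengthens the repulsion, so good performance needn't show up as more damage.

In your chips, the intense places are the electrode edges. Once capillary filling ends, negative dielectrophoresis will deposit the cells along the finger centres. Sound chips and poor ones could both appear to fail, and you would be scrapping usable stock.

Use the pump. Cells ferried across one edge after another lyse completely at voltages that stationary cells tolerate. On a few reference chips, establish steady flow near 10 µL/hr, apply 20 Vpp, and wait several transit times. Require an empty outlet while cells still enter, with no build-up on the array, and check that they return with the power off. Go down a volt at a time until survivors show, letting the chip cool and excluding runs that get near 50 °C. Do this at several speeds, because the threshold climbs with flow. Then grade the whole batch at your intended operating speed, and write that speed on the specification beside the voltage.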